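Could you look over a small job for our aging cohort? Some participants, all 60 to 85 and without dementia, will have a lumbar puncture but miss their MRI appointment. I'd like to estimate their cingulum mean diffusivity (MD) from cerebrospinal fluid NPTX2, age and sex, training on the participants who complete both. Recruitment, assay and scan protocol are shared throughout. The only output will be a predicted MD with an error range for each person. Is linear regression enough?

Yes, it is. Extra work is needed when someone wants to read a protein–MD slope as biology. In adults like yours, associations between low NPTX2 and high MD weaken once ventricular volume is included, so a claim about synapses and white matter calls for models with and without it.

Your output, however, is just a predicted MD, for the same population measured by the same methods. Whether NPTX2 carries information through fluid dilution, real degeneration or something else, that information is usable for prediction. You do not have to resolve the cause.

1. Among people with both measurements, regress cingulum MD on NPTX2, age and sex.
2. Cross-validate, keeping any scaling or model selection inside the training folds.
3. Examine held-out error and calibration, and compare against age and sex alone to see what the protein contributes.
4. Check that the people without scans fall within the training range of age and NPTX2.

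Then refit on the full training set and issue each estimate with its prediction interval. Use the ordinary model, without a ventricular term.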